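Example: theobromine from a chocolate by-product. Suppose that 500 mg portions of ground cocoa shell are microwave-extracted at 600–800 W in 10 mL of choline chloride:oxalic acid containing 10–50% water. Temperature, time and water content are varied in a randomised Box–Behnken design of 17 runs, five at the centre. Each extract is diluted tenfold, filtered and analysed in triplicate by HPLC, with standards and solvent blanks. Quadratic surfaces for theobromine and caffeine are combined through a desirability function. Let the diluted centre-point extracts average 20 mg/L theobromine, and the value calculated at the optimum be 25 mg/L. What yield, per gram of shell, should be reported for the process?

I imagine being theobromine in the shell. Warm, acidic solvent swells the particles, and I diffuse out, faster when water lowers the viscosity. My ring tolerates brief heating well. Could I crystallise during cooling and dilution, and be filtered away? I am at only 200–250 mg/L beforehand and 20–25 mg/L afterwards, against a water solubility of roughly several hundred, so I should reach the column dissolved.

Undoing the dilution, 20 mg/L becomes 200 mg/L, or 2.0 mg in 10 mL from 0.500 g of shell. That is 4.0 mg/g, and 25 mg/L corresponds to 5.0 mg/g.

Could the surface have invented that gain? Seventeen runs fit ten coefficients, leaving four degrees of freedom for pure error and three for lack of fit. A 25% gain well exceeds likely extraction scatter, roughly 5%, and my release should vary smoothly with conditions. Modest overprediction is plausible, especially at an unsampled corner, but a wholly spurious gain is unlikely.

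I would report 5.0 mg theobromine per gram of shell as the predicted yield at the joint optimum, alongside the measured centre-point yield of 4.0 mg/g. An extraction at those settings should come close, and is needed before calling 5.0 an achieved yield.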